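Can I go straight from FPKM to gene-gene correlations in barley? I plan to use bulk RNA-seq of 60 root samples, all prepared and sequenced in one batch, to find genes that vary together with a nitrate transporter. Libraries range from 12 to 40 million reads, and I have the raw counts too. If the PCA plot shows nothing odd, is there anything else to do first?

Run one screen first. FPKM assumes that every gene's counts grow in proportion to library size. In human tumours many don't, even within one plate, so scaling leaves or creates trends in individual genes that a tidy PCA plot can conceal. False and missed correlations are documented in tumour cohorts pooled across periods of very different library size. How large such errors would be in one batch of barley, and whether correction would help, isn't established.

1. Total each sample's raw reads.
2. For every expressed gene, calculate the Spearman correlation between its FPKM and those totals.
3. Measure the spread of these coefficients, for instance by their standard deviation.
4. Shuffle the totals among samples many times, recalculating the spread each time.

If the real spread exceeds nearly all the shuffled ones, your values depend on library size or something that tracks it. An ordinary spread doesn't exclude other artefacts, but it means this screen has found nothing. Hold back the partner list in the first case, and proceed with FPKM in the second.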